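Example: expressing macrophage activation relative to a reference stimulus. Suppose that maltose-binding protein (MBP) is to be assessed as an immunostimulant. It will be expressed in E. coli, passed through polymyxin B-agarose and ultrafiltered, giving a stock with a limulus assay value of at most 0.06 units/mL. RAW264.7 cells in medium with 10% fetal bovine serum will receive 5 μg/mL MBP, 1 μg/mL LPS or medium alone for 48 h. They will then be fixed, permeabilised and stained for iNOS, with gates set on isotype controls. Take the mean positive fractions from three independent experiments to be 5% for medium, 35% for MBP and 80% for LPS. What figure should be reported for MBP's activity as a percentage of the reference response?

I first need to allow for the 5% of cells that are positive in medium alone. MBP adds 30 percentage points to that background and LPS adds 75. Dividing the raw 35 by 80 would give about 44%, but would credit both stimuli with the background.

Since the protein comes from E. coli, I wonder whether endotoxin could explain its effect. The stock contains at most 0.06 units/mL, roughly 6 pg/mL of LPS, and dilution into medium lowers that further. Inducing iNOS in a third of these cells would typically take something of the order of hundreds of picograms to nanograms per millilitre. The assay would have to underestimate the contamination by a very large factor, which seems unlikely after polymyxin treatment. The limulus test does not detect other bacterial products such as lipoproteins, so the figure strictly describes this preparation, but nothing here points to them as the cause.

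I also consider whether the reference is saturated. At 1 μg/mL, LPS is probably near its maximal effect, and a positive fraction does not measure how much iNOS each cell makes. That would matter for a claim about relative potency, but it does not disturb a comparison of responding fractions at stated doses.

I would therefore report 40% of the LPS reference response, calculated as (35 − 5)/(80 − 5) × 100, and describe it as the background-corrected iNOS-positive fraction for 5 μg/mL MBP relative to 1 μg/mL LPS at 48 hours.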